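# Normal CXCL10 can hide a translational shutdown

In human monocytic cells lipofected with stimulatory RNA and a G-ended DNA oligonucleotide, CXCL10 secretion can stay normal while global translation and viability fall. Using CXCL10 as the health control then makes toxicity look like specific interferon inhibition. IFN-β secretion falls because its mRNA, though still present, is caught in the shutdown, while CXCL10 mRNA stays on polysomes. How the oligonucleotide triggers the shutdown and how CXCL10 escapes are unknown.

This holds in THP-1 cells given triphosphorylated double-stranded RNA with imDNA, a CpG-free derivative of ODN2216. Primary monocytes show matching secretion and mRNA patterns, but shutdown in them isn't established. One central base change can abolish interferon suppression. TLR-driven interferon attributed to plasmacytoid dendritic cells is not suppressed, so cell type or sensing pathway also matters. Anecdotally, some oligonucleotide batches also lower interferon mRNA and CXCL10.

CXCL10 escape shouldn't be assumed elsewhere, but no single secreted protein can certify cell health or global translation. In similar systems, include a viability assay by default, such as MTT at 20 hours.

When protein falls but mRNA does not, check translation. One workable recipe is a 10-minute pulse of 1 µg/ml puromycin at 6 hours, followed by immunoblotting for puromycin against total protein staining. Compare untreated cells, stimulus plus test oligonucleotide, and stimulus plus a T-ended control, with cycloheximide as a positive control for shutdown.

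Unchanged eIF2α and S6 phosphorylation does not exclude shutdown, and neither does restored secretion. Caspase inhibition can restore IFN-β secretion with much more mRNA while translation and viability remain impaired, so measure mRNA and puromycin incorporation in rescue experiments.

Claims about individual transcripts need more than a puromycin pulse. A workable method, requiring an ultracentrifuge, is to add 100 µg/ml cycloheximide at 8 hours, separate cytosolic lysate on a 10–50% sucrose gradient, and record absorbance at 254 nm. Spike four fractions with 1 ng/ml Gaussia luciferase RNA for normalization, then run RT-qPCR. Polysome loss, with IFNB1 shifting lighter and CXCL10 heavier than in the control, indicates selective escape. Follow endogenous transcripts, because reporters carrying CXCL10 untranslated regions can miss it.

A CXCL10 ELISA remains right for measuring CXCL10 release. If interferon protein and mRNA fall in proportion and viability is normal, look first at signalling, transcription or mRNA stability.

If only the protein falls and global translation and viability are normal, examine retention, protein stability, assay interference or interferon-specific translation. If both cytokines fall with translation, treat it as general toxicity and try a lower dose or another batch. If translation or viability falls while CXCL10 holds, drop CXCL10 as a health control, and run gradients only if you need to claim selective translation.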